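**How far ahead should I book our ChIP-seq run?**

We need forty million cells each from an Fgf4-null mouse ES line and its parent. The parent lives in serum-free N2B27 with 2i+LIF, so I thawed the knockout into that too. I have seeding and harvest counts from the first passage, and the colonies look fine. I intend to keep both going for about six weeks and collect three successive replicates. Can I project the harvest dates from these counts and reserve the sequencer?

**Best answer:** Change the knockout's medium before booking. Fgf4-null cells can slow severely over long periods in serum-free 2i+LIF, despite MEK already being inhibited, so one passage may overpredict your harvests. Grow them on fibronectin in 2i+LIF plus 10% fetal bovine serum, then project dates from fresh counts. Take the serum away at least a day before each collection, because it adds its own signals, and consider treating the parental control identically. The slowdown is one laboratory's practical observation, so keep counting at every split to check your dates.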